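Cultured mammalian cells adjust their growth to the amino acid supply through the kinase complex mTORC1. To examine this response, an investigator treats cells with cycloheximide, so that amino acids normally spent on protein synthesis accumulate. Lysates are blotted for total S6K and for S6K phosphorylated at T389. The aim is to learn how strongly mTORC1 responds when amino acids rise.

This design changes more than the amino acid supply. Cycloheximide also prevents replacement of NPRL2, a subunit of the mTORC1 inhibitor GATOR1. Tagged, overexpressed NPRL2 has a half-life of about 15 minutes, so roughly three quarters can be gone in half an hour. The added phosphorylation therefore cannot be assigned to amino acids alone.

Supply the stimulus directly. Withdraw amino acids for 50 minutes, using dialyzed serum if the cells require serum. Restore normal medium concentrations with a warm, pH-neutral mixture that includes glutamine, holding glucose and serum constant. Lyse 10 minutes later, and compare the ratio of phospho-T389 to total S6K with that of mock-treated starved cells.

Where a translation block is essential, follow NPRL2, intracellular amino acids and S6K phosphorylation at 0, 5, 10, 15 and 30 minutes, with vehicle controls. Unless amino acids and phosphorylation rise before NPRL2 declines, describe the outcome only as a response to translation inhibition. This check matters because native NPRL2 may last longer, and its share in the activation is unknown.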